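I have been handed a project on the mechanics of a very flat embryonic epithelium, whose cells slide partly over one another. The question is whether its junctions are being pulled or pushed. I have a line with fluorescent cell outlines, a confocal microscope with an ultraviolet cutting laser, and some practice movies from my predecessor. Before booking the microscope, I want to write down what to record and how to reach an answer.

The usual approach is to aim at a bright junction and call any opening tension, but that leaves me blind to whatever lies underneath. In cells this flat, a nucleus can extend past its own cell's outline and sit just below my target. In the fly amnioserosa, hitting one is associated with outward movement, although most cuts there move inward. I could get the sign wrong.

So my first need is a second colour, such as histone-RFP alongside cadherin-GFP. Pilot shots will tell me how far damage spreads. Right before each real shot, I will scan down through the nuclei and pick a spot at least that far from all of them, whichever cell they belong to. I will scan again afterwards and score nuclear damage from coded files, without seeing the motion. Hits get reported separately.

For motion, I will apply particle image velocimetry to 3 µm projections taken one second before and five seconds after firing, starting with interrogation and search windows of 3 and 6 µm. After removing the shortest tenth of vectors, I will calculate cos θ = v·(c−p)/(|v||c−p|), where v is the vector, p its position and c the cut. Angles under 90° count as inward. Each embryo gets speeds and an inward fraction. Over that interval, uncut tissue should stay nearly still and a tissue known to be tensed should spring open.

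Any openings in the old movies remain unexplained and possibly artefactual. The nuclear link is only a correlation from one tissue, so I will deliberately shoot over and away from nuclei and tabulate direction against hits. I will entertain tension only if openings persist with nuclei intact.

Inward motion needs care too. Cut cells can lose their microtubules and yield to their neighbours, and five seconds does not exclude leakage or wound contraction. I will compare straight, curved and tricellular junctions and check live cross sections for bulging.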